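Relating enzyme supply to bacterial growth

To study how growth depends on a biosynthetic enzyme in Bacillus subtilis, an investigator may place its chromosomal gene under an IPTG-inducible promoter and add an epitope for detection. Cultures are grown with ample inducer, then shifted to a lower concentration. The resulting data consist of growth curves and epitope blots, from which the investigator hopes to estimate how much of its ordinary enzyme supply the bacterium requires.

The ordinary supply must be measured in the unmodified strain. A replacement promoter may be stronger or weaker than the native one, and the epitope may affect stability. An epitope blot misses both changes, since wild-type cells give no band.

Grow the parent and independent engineered isolates at both inducer concentrations, with three or more biological replicates. Sample at equivalent growth phases, and follow growth for several generations. Quantify the enzyme by targeted mass spectrometry or an antibody to the native protein. From normalised values, calculate the following with uncertainties:

- B = engineered / parent, both at high IPTG.
- r = engineered at low IPTG / engineered at high IPTG.
- W = B × r, the fraction of ordinary supply remaining.

Thus a tenfold reduction from a tenfold excess produces no shortage. Confirm that the parent is indifferent to IPTG and that both protein assays yield similar r.

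Only when B approximates one can r stand in for W. When W approximates one, tighter repression is required. Growth at low W may still depend on the remaining enzyme.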